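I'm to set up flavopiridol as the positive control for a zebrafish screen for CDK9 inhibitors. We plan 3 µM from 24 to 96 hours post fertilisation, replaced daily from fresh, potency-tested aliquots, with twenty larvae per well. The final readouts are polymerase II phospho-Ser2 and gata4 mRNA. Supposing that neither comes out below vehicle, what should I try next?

Everyone would suspect dead drug, but fresh, tested aliquots make that unlikely. I'm more concerned about expecting an acute signature after chronic treatment, when compensation may have erased it. Knockout cells under lasting mild stress can have unremarkable stress blots, possibly through feedback.

My two markers could be similarly quiet, and I'd discard a working control. Indeed, daily flavopiridol doesn't ensure continued inhibition: in these larvae phospho-Ser2 can recover by 96 hours, with Cdk9 protein increased and gata4, initially lowered, above control.

So I'd keep the dose and add collections at three hours of exposure and on each following day, with vehicle siblings throughout. I'd measure both markers every time, because RNA can rebound even under continued inhibition. An early fall followed by recovery would point to adaptation, and I'd move the screen's readout into that early window.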